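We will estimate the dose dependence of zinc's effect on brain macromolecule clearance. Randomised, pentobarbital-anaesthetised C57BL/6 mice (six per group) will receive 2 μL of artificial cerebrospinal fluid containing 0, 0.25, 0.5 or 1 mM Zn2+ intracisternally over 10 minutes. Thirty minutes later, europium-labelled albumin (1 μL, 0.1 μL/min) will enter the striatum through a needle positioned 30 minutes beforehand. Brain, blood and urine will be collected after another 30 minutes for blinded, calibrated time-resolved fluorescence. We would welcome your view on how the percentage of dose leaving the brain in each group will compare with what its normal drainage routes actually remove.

The highest zinc dose is 2 nmol. Mixed into roughly 35 to 40 μL of cerebrospinal fluid, it gives about 50 μM before binding, uptake and turnover lower it further. Barrier injury would have to be substantial, and reach the striatum, to release much albumin into blood. Exposure will be strongest near the cisterna, while free zinc several millimetres away in the striatum should be far lower. Major leakage there within about an hour is unlikely.

Delivery could also force tracer out. At an extracellular fraction of about 20%, 1 μL occupies roughly 5 mm³, a sphere about 1 mm in radius, which approximately fits the striatum. The infusion exceeds local interstitial flow and will aid initial spread, but 0.1 μL/min through a needle that has settled for 30 minutes should cause little reflux. The cisternal 0.2 μL/min is comparable to fluid production, roughly 0.3 μL/min, and ends well before tracer arrives.

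The percentage leaving the brain should therefore reasonably reflect removal by normal routes in every group, under pentobarbital, with any small delivery loss shared across groups. Albumin clears over hours, so most will remain. Loss is best calculated from brain content, ideally against brains collected at the end of infusion, because blood and urine omit tracer in lymph and other tissues.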